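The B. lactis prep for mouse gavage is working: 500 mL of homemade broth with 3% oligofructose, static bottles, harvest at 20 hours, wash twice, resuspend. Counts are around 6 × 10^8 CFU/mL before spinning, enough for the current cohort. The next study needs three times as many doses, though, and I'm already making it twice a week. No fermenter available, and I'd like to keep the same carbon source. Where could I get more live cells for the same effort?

Your best bet is controlling acidity. With 3% sugar in static bottles, low pH probably stops growth before the oligofructose runs out. Check the harvest pH: around 4.5 or below points to acid, while above 5 suggests another limit.

Compare these in 50 mL bottles against your current recipe:

- For acid, start at pH 6.8 with 100 mM MES or 50 mM phosphate, sterilised separately. Alternatively, readjust to about 6.3 with sterile NaOH once or twice during active growth.
- For nutrient or oxygen limitation, bring yeast extract to 1%, add 0.05% fresh cysteine hydrochloride, and use pre-reduced broth with little headspace, allowing for pressure release.
- For cells dying before harvest, plate at 12, 16 and 20 hours, since OD won't show the loss.

Count after resuspension too. You start with about 3 × 10^11 CFU per batch, and if you recover much less than 70%, try a single wash in reduced PBS with cysteine.

A twofold gain is plausible, but the surest way to triple output is 1.5 L per batch, which adds little work if your centrifuge takes it. You could also freeze concentrated single-use aliquots at −80°C in 10% glycerol. Dose by post-thaw counts, match the control vehicle, and use either fresh or frozen cells throughout the study.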